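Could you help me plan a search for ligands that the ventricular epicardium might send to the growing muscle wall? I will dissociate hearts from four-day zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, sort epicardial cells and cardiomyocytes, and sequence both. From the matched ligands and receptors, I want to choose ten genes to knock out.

Your shortlist depends on the gate. Some ventricular epicardial cells in these fish show weak mCherry, so discarding double positives removes cells you need and probably favours outflow tract ligands.

First image intact hearts confocally at your sorting stage, and locate green cells with red signal. If they are ventricular epicardium, collect live double-positive singlets with the green-only cells, taking red-only cells as cardiomyocytes. This could admit muscle RNA, so compare postnb, wt1a and aldh1a2 against ttn.2 and myh7 in both fractions. That catches only gross contamination. If none appears, go on to rank ligands.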